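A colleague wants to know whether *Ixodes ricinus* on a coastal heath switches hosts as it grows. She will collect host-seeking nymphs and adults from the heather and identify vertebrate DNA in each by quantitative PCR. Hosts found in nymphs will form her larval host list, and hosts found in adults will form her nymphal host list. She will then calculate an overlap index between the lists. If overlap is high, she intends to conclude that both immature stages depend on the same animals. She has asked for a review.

Hold off on the index until the nymphal list has independent support. Her larval list is sound, because host-seeking nymphs have fed once. Adults have fed twice, and in laboratory-reared, membrane-fed *I. ricinus*, some contain larval-host DNA, occasionally with no detectable nymphal host. If heath ticks do the same, larval hosts will enter both lists and could inflate the overlap.

Laboratories differ in their findings, so she should check her own assay. She can feed larvae on sheep blood and the resulting nymphs on chicken blood, then test the adults, including freshly molted ones, beside controls fed only chicken blood.

Sheep signal above control levels rules out stage assignment. Equally frequent signal in controls calls for fixing contamination or specificity and retesting. No sheep signal, with many chicken detections, supports assignment for the conditions tested. Few detected meals settle nothing.

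Without that support, she should label adult detections "larval or nymphal meal, stage unresolved" and first try building the nymphal list from nymphs collected on animals.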